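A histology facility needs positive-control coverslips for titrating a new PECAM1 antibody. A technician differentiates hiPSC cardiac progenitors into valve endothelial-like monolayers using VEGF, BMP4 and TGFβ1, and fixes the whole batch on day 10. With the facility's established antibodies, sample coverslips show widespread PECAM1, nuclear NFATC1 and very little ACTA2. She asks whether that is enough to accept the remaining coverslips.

Let E(t) be the endothelial fraction on day t. A stain on day s estimates E(s), while an application using the cells on day u depends on E(u). Apart from sampling and staining error, accepting a batch on its stain therefore carries an error of E(s) − E(u).

That error can be large when living cells serve as controls in an endothelial-to-mesenchymal transition assay. After specification with BMP4 and TGFβ1, they can look clean on day 10 and become mesenchymal by day 16 without induction. For such assays, monolayer progenitors made with Wnt3a/BMP4 and then FGF2/BMP4 are better specified and maintained in E6 with 100 ng/mL VEGF alone. Labs' results are mixed, so that use needs its own endpoint check.

Here, every coverslip was fixed on day 10. Thus s = u = 10 and the error term is zero, because fixed cells cannot change identity.

She should accept the batch, stain a dilution series alongside a no-primary control, and choose the dilution giving clear junctions with the least background.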